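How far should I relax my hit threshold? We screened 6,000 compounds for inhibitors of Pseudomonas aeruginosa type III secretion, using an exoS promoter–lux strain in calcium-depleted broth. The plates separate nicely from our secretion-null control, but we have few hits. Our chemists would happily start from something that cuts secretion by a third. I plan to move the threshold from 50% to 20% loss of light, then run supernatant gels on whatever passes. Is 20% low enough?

Possibly no threshold is low enough. Your reporter responds to secretion through feedback, when retained ExsE leads to less transcription. In Yersinia, the analogous feedback appears to need a block of about 70% or more, so compounds inhibiting by 30–50% can look just like vehicle. Relaxing the threshold then mostly admits noise. Your null control shows only that you can see complete inhibition.

That figure rests on few compounds and may differ in Pseudomonas. Titrate known inhibitors, including a partial one, and plot light against secretion on gels. Unless light clearly falls when secretion drops by a third, rescreen as follows.

1. Measure export for all 6,000 compounds, for example with an effector–β-lactamase fusion and nitrocefin in cleared supernatant.
2. Correct for cell density and calculate inhibition as 1 − (compound − null)/(vehicle − null).
3. Set the threshold from replicate noise, aiming to detect about 30% inhibition.
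4. Keep reproducible hits even if they glow normally.
5. Exclude toxicity and β-lactamase inhibition, then confirm on gels of native effectors and translocators.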